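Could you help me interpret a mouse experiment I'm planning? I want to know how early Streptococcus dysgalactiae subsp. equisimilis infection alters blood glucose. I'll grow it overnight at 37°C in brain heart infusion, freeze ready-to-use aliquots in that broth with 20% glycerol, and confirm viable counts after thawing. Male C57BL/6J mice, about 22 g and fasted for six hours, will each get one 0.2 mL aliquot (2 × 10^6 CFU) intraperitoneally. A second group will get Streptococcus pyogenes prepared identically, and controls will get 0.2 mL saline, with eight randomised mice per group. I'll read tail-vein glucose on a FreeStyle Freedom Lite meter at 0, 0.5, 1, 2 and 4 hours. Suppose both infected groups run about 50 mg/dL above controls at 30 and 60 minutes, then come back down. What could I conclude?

The obvious reading is that both streptococci cause early, transient hyperglycaemia. That requires the bacteria to be the only relevant difference from saline. Injection and tail bleeding raise glucose, but all three groups share them, and the broth supplies at most about 0.4 mg of glucose, which is too little to matter.

The glycerol is another matter. Each aliquot contains 40 µL, or about 50 mg, giving roughly 2.3 g/kg. That is about the dose used in a glycerol tolerance test. A fasted mouse's liver readily converts it to glucose, and a rise of around 50 mg/dL at 30 to 60 minutes, followed by recovery, is just what I would expect without any bacteria. It would also explain why the two species look alike.

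You therefore could not attribute this rise to infection, and the freezing medium is the likeliest cause. Wash the thawed bacteria, resuspend them in saline and recheck the counts, or give controls 0.2 mL of sterile broth with 20% glycerol. Washing is better, since a large glycerol response could hide a small bacterial effect.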